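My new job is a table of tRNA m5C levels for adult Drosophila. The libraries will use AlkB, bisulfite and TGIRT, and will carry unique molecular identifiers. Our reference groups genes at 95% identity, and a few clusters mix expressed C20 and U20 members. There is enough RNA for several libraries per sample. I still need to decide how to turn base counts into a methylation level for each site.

PCR duplication is the usual concern with damaged, bisulfite-treated RNA, but the identifiers let me collapse duplicates.

The grouping needs more thought. It puts molecules with different true bases into a single column of counts. Once that happens, a copying error in one member cannot be told from a real signal in another simply by reading that column.

Here, a U20 bearing acp3U would probably survive AlkB and often be reported as C after TGIRT, as seems to happen in zebrafish. I don't know whether these fly tRNAs behave that way. If they do, my table would gain false sites, and adjusting for the C20 share would raise them further.

I will therefore treat U-encoding members as possible sources of retained C. First I will list every expressed member's base at each candidate site and flag C/T mixtures. Alongside the bisulfite libraries, I will make untreated and AlkB-only ones. After assigning reads without using the queried base, I will check U20 members for C calls that persist through AlkB. At flagged sites, levels will come from independently assigned C-encoding reads. Where assignment is impossible, U20-only clusters will give me a rough error rate, and anything not clearly above the expected uridine contribution stays out.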